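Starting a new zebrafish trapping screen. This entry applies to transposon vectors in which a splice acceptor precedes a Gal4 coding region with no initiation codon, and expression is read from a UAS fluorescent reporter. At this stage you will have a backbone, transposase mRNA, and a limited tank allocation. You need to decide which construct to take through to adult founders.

1. Use Gal4-VP16. Its overexpression toxicity has not been evident in trap fusions, whereas the seemingly safer Gal4-FF can leave a small screen with no lines, probably through undetectable signal.
2. Inject any weaker candidate alongside it, using about 25 pg of plasmid with and without 25 pg of transposase mRNA. The evidence comes from one backbone, so yours needs checking.
3. Image at three days with matched settings, so brightness is comparable. Transposase-free controls should be dark.
4. Redesign a dimmer vector before raising founders, because more fish may not compensate.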